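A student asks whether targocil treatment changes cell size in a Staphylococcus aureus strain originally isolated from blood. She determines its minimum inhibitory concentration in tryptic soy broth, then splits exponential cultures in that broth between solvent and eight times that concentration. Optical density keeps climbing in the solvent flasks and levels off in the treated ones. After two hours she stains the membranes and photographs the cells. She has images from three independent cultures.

**Question 1. When would a dose based on broth potency be an unsafe basis for interpreting such an experiment?**

It is unsafe when the drug is assumed to prevent wall teichoic acid accumulation under different conditions, especially in non-replicating cells in serum. Growth cannot reveal drug activity there, and targocil can leave the D-alanylated polymer elevated even at a very high dose. One would then compare it with inhibitors of the first enzyme, TarO, and measure the polymer before interpreting a phenotype.

**Question 2. Does that concern apply to her cultures?**

It does not. Although the strain came from blood, she treated multiplying cells in the same broth used to establish the dose. The optical density curves show that the drug acted in the very flasks she sampled. Its shortfall in serum is no evidence that it fails in growing broth cultures. Her question about the effect of treatment on size can be answered from the images she has.

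**Question 3. How should she complete the analysis?**

She should follow the ordinary procedure.

1. Code the image files so that she does not know the treatment while measuring.
2. Calibrate the pixel size and apply the same segmentation settings to every image.
3. Exclude out-of-focus and unresolved cells by rules set in advance, and treat dividing cells consistently.
4. Measure the cross-sectional area of about a hundred or more cells per sample, drawn from several fields.
5. Calculate the median for each sample, then the treated-minus-solvent difference for each split culture.
6. Report the three differences, their mean and a confidence interval, treating cultures as the replicates because cells from one flask are not independent.

She can then state the estimated effect of two hours of targocil on cell size in this strain growing in broth.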